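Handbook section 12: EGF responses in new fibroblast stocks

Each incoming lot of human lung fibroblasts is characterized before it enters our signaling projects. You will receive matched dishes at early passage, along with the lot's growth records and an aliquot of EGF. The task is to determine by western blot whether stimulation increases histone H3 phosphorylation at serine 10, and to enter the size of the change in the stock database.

1. **Use anti-H3K9me2S10ph as the principal probe, with conventional H3S10ph and total H3 on parallel blots.** The detectable increase in starved fibroblasts lies on tails dimethylated at lysine 9. Many conventional antibodies cannot bind these, making a responsive lot look inactive.

2. **Qualify the antibodies with peptides.** Apply 0.5 and 1 µg each of unmodified, K9me2, S10ph and K9me2S10ph tails to nitrocellulose, including phosphorylated K9me3 and acetylated variants when stocked. Reject a dual-mark antibody that binds anything besides its target. Positive lysates and phosphatase treatment cannot reveal interference from methylation.

3. **Withdraw serum for about 24 hours and compare cell cycle profiles.** They must match across conditions, because mitotic chromatin is rich in the dual mark.

4. **Give 750 pM EGF or vehicle for 30 minutes.** Later harvests risk missing the peak. Use pilot variability to decide how many dishes you need, and run a time course for any other cell type.

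5. **Block with BSA and run a loading series for every antibody.** The dual mark is scarce, so a load that suits it may saturate total H3.

6. **Correct for loading, then calculate fold change.** Divide by total H3 for acid extracts or actin for whole-cell lysates. Divide each corrected value by the mean corrected vehicle value.

7. **Record the marks in separate columns.** Different antibodies have different intensity scales. Never estimate phosphorylation from falling H3K9me2, since that pool is hundreds of times larger and will look constant.

8. **Confirm the pathway.** Two hours of pretreatment with 5 µM SB747651A, or depletion of MSK2, should abolish the rise. Depletion of MSK1 should spare it. Send doubtful samples for mass spectrometry.

9. **Review both marks before signing off.** Experience elsewhere is mixed, and the direct comparison has little support beyond one line and time point, so verify the pattern in each lot. Flat bulk signals do not exclude changes at single promoters.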